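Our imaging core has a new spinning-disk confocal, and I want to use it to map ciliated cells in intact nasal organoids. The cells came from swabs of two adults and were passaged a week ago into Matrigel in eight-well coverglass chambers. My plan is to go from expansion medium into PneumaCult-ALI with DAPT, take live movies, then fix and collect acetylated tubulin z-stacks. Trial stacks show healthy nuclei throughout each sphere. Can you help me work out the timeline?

Nuclei throughout the sphere suggest that your organoids are solid, as nasal ones commonly are during expansion. Embedded organoids normally point their cilia toward the center, whether they sit on coverglass or plastic. Lung organoids have a cavity there, but yours probably offer too little room, so your plan could yield few visible cilia even with excellent optics. Build in four days to create that space.

1. Let expansion continue to about ten days after passage, and call that day 0. Take transmitted-light stacks to establish the hollow fraction and the cavity widths.
2. Reserve two chambers per donor for immediate differentiation. Opening lumens first has only qualitative support, and not every lab sees a benefit, so these will show whether it matters for your cultures.
3. Give the remaining chambers Advanced DMEM/F-12 with nothing except 1% HEPES stock, 1% GlutaMAX and 1% penicillin/streptomycin. It must be free of growth factors and inhibitors, DAPT included. Replace it on day 2.
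4. Revisit the same positions on day 4. Look for both newly hollow organoids and bigger cavities, as this is your most useful checkpoint.
5. That day, introduce PneumaCult-ALI made complete with its supplements, heparin and hydrocortisone, and add 10 µM DAPT. Exchange it every second day.
6. Take movies of the luminal borders at about 400× between days 10 and 14. Although mature cultures are stable for around two weeks, settle on a single early session. Calculate the beating fraction from all organoids before choosing any for detailed maps.
7. Fix and stain for acetylated tubulin, looking for dense cilia lining each cavity.

Where movement is scarce, examine the central slices for a lumen before lengthening DAPT exposure. For a persistently solid line, you can compare different periods in the plain medium with immediate differentiation, but treat those timings as exploratory.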